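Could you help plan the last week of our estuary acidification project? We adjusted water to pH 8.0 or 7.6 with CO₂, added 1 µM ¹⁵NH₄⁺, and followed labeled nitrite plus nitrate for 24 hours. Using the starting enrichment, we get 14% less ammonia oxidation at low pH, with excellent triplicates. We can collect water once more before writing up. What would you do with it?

Test that decrease independently, because faster regeneration of unlabeled ammonium at low pH could produce it, even with excellent triplicates. Repeat both treatments, adding parallel bottles with ¹⁵NO₂⁻. Give every bottle 1 µM each of ammonium and nitrite, labeling only one. Measure nitrite and nitrate concentrations and isotopes at four times, including zero.

In nitrite-labeled bottles, ammonia oxidation = Δ[¹⁴NO₂⁻]/Δt + (1 − f) × Δ[¹⁵NO₃⁻]/(f × Δt), where f is nitrite's mean ¹⁵N fraction. Confirm that label leaving nitrite reaches nitrate. Report inhibition only if these rates also drop.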